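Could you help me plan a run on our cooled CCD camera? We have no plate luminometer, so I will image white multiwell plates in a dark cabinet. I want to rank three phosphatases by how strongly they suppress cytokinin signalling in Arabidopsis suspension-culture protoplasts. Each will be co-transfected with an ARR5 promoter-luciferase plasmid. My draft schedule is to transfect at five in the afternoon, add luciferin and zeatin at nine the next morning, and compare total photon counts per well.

Move imaging to the day of transfection and add an ARR2 plasmid. Waiting overnight raises the background glow and hides most of the induction, presumably because luciferase accumulates. Neither a camera nor longer luciferin equilibration removes that problem. Even with an early start, the reporter alone may gain less than ten percent in integrated light, whereas ARR2 enlarges the hormone-specific signal roughly tenfold or more.

1. In the morning, transfect about 200,000 protoplasts with 3 µg reporter, 1 µg ARR2 and 1–2 µg phosphatase plasmid, equalising total DNA. Make four to six replicates and keep them near 25 °C.
2. Include reporter alone, ARR2 without phosphatase, and each phosphatase without ARR2. Add ARR2 plus ARR22 as an inhibited control, and ARR2 plus non-phosphorylatable ARR22 as its inactive partner.
3. Six hours later, divide each transfection between two wells, add D-luciferin to 200 µM and take an unsaturated image every five minutes.
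4. At hour seven, give one well trans-zeatin to 1 µM and the other mock. Image until hour seventeen.
5. Subtract camera background and integrate each well's curve. The area before treatment is basal activity. From the areas after treatment, calculate S = AUC(zeatin) − AUC(mock).
6. Rank by inhibition, 1 − S(ARR2 plus phosphatase)/S(ARR2). Total counts include basal light and understate the differences.
7. Confirm protein expression, and normalise to co-transfected GFP if transfection varies. Retest hits with constitutively active ARR2 D80E, which should escape inhibitors of the upstream phosphorelay.

These timings come from a single dark-grown culture, so first try starts between six and eight hours and 0.5–2 µg ARR2, choosing the largest S relative to scatter. Support is thin for weak inhibitors, which excess ARR2 might conceal. Before trusting a ranking, titrate ARR22 to check that you can see partial inhibition.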